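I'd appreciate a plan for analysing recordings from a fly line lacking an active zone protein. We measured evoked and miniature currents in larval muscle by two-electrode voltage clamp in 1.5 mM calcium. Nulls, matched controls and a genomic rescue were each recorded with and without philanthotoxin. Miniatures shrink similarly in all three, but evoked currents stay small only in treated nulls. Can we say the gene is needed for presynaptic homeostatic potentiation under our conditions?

Compare treated with untreated quantal content within each genotype, dividing mean evoked current by mean miniature current for every muscle. Report each increase with a confidence interval, and test the genotype-by-treatment interaction. An apparent block can mislead when recorded at 0.3–0.5 mM calcium, because compensation may return at physiological levels. You already recorded at 1.5 mM under voltage clamp, so that concern does not apply. If controls and rescued larvae compensate and nulls do not, go ahead and report that the gene is required under your conditions.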